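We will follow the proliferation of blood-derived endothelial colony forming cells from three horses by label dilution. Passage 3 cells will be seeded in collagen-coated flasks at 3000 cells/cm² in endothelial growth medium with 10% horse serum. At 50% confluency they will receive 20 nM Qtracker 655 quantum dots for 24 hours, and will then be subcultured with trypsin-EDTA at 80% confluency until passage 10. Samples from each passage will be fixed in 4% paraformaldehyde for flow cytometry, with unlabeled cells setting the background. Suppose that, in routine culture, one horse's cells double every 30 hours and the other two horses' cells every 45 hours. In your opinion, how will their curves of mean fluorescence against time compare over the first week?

Each division shares the dots between two daughters, so background-subtracted mean fluorescence should roughly halve with every population doubling. Unequal sharing broadens the histogram but leaves the arithmetic mean on that course.

My first thought is whether the cadmium-containing dots could slow the cells you are trying to follow. To erase the contrast, they would have to lengthen the fast line's doubling time by half while sparing the others, or nearly arrest all three. That is unlikely at 20 nM for 24 hours, since the cores are shelled and coated, the dose is close to the usual working range, and the load falls with each division. A modest shared slowdown would flatten all the curves without changing their order, and your cell counts at passage would reveal anything substantial.

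Signal can also be lost without division, through export or degradation of dots. This would make doubling times look somewhat short, but the slower lines would need an extra loss with a half-life of about 90 hours, absent from the fast line, to close the gap. There is little reason to expect that much difference in the same cell type under the same conditions.

I expect three roughly exponential declines, with the 30-hour horse's falling fastest and the other two close together. Over seven days from the end of labeling, that is about 5.6 doublings against 3.7, leaving roughly 2% against 7.5% of the starting signal, a three- to fourfold gap. On a log axis, the fast line's slope should be about 1.5 times as steep, although lags after replating will leave somewhat more signal in all three. Normalize each horse to its own post-labeling value and plot against elapsed hours, because passaging at a fixed confluency gives similar doublings per passage and would make the curves look alike by passage number.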